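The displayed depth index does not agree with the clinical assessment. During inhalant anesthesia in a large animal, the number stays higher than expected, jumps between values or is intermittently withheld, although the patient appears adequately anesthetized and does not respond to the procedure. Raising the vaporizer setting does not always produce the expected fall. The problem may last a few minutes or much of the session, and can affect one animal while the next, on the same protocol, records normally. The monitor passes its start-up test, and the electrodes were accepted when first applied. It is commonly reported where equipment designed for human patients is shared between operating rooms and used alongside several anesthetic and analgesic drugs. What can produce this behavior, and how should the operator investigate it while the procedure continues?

The likeliest cause is contamination of the EEG by muscle activity or electrical noise, often made worse by deteriorating electrode contact. The start-up test and initial impedance check exclude neither. While investigating, judge depth by eye signs, jaw tone, blood pressure and end-tidal agent, and do not keep raising the vaporizer to chase the number.

Look at the raw trace alongside the signal quality, EMG and suppression readings, then work through these causes, changing one thing at a time.

- Muscle activity produces fast, irregular fuzz with a raised EMG reading. Check for shivering, eye or ear movement and inadequate analgesia, and move electrodes off large muscles if possible.
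- Poor contact produces drift, jumps and dropouts. Repeat the impedance test, clean and dry the site, and support the cable. Subdermal needles, if compatible, often work better on thick or sweaty skin.
- Electrical interference is regular or coincides with equipment use. Briefly pause warmers and other nonessential devices in turn, separate the cables, and disregard readings during cautery.
- Drugs can raise the index despite adequate anesthesia, especially ketamine. Expect a clean trace with fast activity following a bolus or infusion, and note the timing rather than treating the number.
- Deep anesthesia can be misread when ECG or noise fills the flat periods of burst suppression. If the trace shows flat stretches, particularly with hypotension, reduce the agent and support the circulation.

If the trace is clean and shows sustained fast activity without a drug explanation, confirm agent delivery and reassess depth, because immobility does not prove unconsciousness. This matters most under neuromuscular blockade, which should not be given just to improve the reading.

If the disagreement persists, swap the cable and sensor, then rely on clinical signs and the raw EEG, since a human algorithm may not suit the species. Save the trace and record the room, cable and drugs, as a few cases will often reveal which one the fault follows.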